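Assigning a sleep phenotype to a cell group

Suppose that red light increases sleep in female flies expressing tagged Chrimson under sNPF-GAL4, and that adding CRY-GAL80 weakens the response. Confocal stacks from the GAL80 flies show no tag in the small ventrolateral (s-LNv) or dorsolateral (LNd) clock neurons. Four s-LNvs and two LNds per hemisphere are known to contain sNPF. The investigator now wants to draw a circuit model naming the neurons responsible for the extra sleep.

Count the clock neurons that the driver labels without GAL80 before putting them in the model. The tempting argument is that the driver activates six clock cells per hemisphere and the repressor removes them. Yet sNPF-GAL4 rarely labels those cells detectably. Even with antibody-stained 40xUAS-mCD8::GFP, expect about zero in females and under 0.5 of each class per hemisphere in males. The stacks might have looked just as empty without the repressor.

Begin with the sex and effector used for behavior, examining males separately if they will also be tested. Fix brains around ZT20, identify the clock neurons with Timeless and PDF antibodies, and score the Chrimson tag within them. Mushroom body signal confirms that the cross and staining worked. This check is necessary because knowledge of the driver is sparse, and another insertion or a knock-in may follow the peptide more closely.

Next, size the anatomical work from those counts. With r positives per hemisphere and a fraction f of hemispheres countable, finding k positives takes roughly k/(2rf) brains. When r is close to zero, change drivers or settle for a bound. No labeling in n brains gives a 95% upper limit of 1 − 0.05^(1/n) on the fraction of labeled brains, about 14% for twenty. State the numbers of animals, hemispheres, identified cells and positive cells.

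Then validate CRY-GAL80 against a driver that dependably labels the targets. PDF-GAL4 serves for s-LNvs, while LNds require a broader clock driver.

Finally, compare whole brains with and without GAL80, looking for other neurons reached by both driver and repressor. Cells that are consistently labeled and consistently repressed are serious candidates for the sleep effect. Undetectable Chrimson can still be functional, so the clock neurons remain possible contributors. Leave their role unassigned until a driver that reliably reaches them has been tested in the behavioral assay.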